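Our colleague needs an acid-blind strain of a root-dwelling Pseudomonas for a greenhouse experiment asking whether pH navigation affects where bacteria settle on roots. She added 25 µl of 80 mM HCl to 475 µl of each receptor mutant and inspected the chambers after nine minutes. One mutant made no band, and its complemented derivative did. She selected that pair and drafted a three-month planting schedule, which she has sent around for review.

The planting should wait until the strain is shown to be acid-blind. Her addition mixes to 80 × 25/500 = 4 mM, which may acidify the entire chamber. A mutant that fails to band there might flee a local gradient as well as wild type, and normal root settlement would then wrongly suggest that pH navigation is irrelevant. Complementation cannot expose this, nor can salt or buffer controls.

She should first titrate fresh and spent medium and read the pH at 4 mM acid. The decisive test is then to watch escape while background pH stays constant. She should lower a microinjection needle containing 25–100 mM HCl into 270 µl of cells, delivering around 0.4 pl/min without pushing them. Recording should run at 30 frames per second, starting five seconds before insertion and continuing for 10–30 seconds. Wild type should vacate the area in roughly ten seconds, and a motile, nonchemotactic strain should not.

For each of at least three movies per strain, she should remove background, project 0.2-second blocks and count elongated tracks. Dividing by the mean preinsertion count and multiplying by 100 gives curves whose strain-by-time interaction can be tested with repeated-measures ANOVA.

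Combined deletions belong in the panel, since the strain she needs may have to lack two redundant receptors. A mutant that escapes faster has probably lost a modulator and is unsuitable.

Next, she should mix the acid with an attractant missing from the medium. A specifically acid-blind strain will reach the tip, while sensing cells gather beyond a clear zone. Acid dilutions will compare thresholds at a fixed radius, such as 60 µm, although needle concentrations overstate exposure. Other acids and concentrated buffers on either side of the medium's pH will reveal remaining responses, including attraction to base.

Her original choice may survive, since misleading bands are documented in only one species. The movies should determine which strain goes onto the plants.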